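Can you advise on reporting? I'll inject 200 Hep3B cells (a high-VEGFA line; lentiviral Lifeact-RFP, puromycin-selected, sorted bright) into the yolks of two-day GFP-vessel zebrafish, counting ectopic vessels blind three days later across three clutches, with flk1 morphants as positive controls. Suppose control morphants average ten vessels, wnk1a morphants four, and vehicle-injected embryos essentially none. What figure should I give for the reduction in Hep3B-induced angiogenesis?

The figure depends on how much of the vessel count is attributable to the graft. Your vehicle-injected embryos have essentially no ectopic vessels, so there is no appreciable injection background to subtract, and the comparison is four induced vessels against ten. The flk1 morphants show that the assay responds to loss of VEGF signalling, but they do not enter the calculation.

Lifeact-RFP expression and sorting for bright cells could conceivably shift VEGFA output from that of the parental line. However, the same labelled population goes into both groups, so such a shift cannot itself create the difference. To distort the percentage much, it would have to leave the cells barely angiogenic or drive the response to saturation. Ten vessels against a background of none shows that they remain effective inducers, and there is no particular reason for an actin label to greatly increase secretion in an already high-VEGFA line. I would not qualify the number on that account.

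The knockdown also acts in the host, where wnk1a contributes to normal vascular development. Severe oedema or failed circulation could reduce sprouting indirectly, but illness sufficient to explain a loss this large should be apparent when you image the embryos. A shared requirement for wnk1a in normal and graft-induced vessel growth would leave the measured reduction intact, although you should not describe the effect as tumour-specific.

Give the reduction as 60%, calculated as (10 − 4)/10, with a confidence interval from your clutch data. You could write: "Host wnk1a knockdown reduced Hep3B-induced ectopic vessel number by 60% relative to control morphants, from a mean of ten to four per embryo at three days after injection; vehicle-injected embryos showed essentially none."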